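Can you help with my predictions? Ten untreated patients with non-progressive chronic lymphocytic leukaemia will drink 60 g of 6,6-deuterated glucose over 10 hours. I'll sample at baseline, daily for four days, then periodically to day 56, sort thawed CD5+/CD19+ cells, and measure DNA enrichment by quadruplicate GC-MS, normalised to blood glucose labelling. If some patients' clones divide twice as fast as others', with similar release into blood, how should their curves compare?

Suppose the curves ranked patients wrongly despite clean baselines, tight quadruplicates and good glucose measurements. Those checks would not reveal whose DNA was measured. If roughly 0.1–0.5% of the clone divides daily, ten hours labels only about 0.04–0.2%, so 1% contamination by cells that are 10% labelled could rival the signal. However, thawing removes most granulocytes, CD5/CD19 sorting excludes most monocytes and T cells, and leukaemic cells are abundant. Contamination on that scale is unlikely with a good singlet sort, and monocyte label would fade early.

Alternatively, blood sampling could miss newly divided cells still in lymph nodes. That delay can last days to weeks, but similar release preserves the ratio between patients, and sampling to day 56 should capture it.

The faster clones should therefore show roughly twice the normalised enrichment, with about twice the initial slope and peak height, and similar timing. So few cells are labelled that saturation is negligible. Curves should rise as cells enter blood, then plateau or decline slowly. The tails need not differ twofold, since they reflect death and redistribution of labelled cells. The slowest clones may approach the detection limit, making the ratio less precise.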